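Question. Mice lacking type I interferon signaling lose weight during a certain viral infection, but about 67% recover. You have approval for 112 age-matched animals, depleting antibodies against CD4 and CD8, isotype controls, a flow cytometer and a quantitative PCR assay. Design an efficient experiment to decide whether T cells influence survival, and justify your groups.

Model answer. The target consists of parts that act on one another. In such systems, an incomplete removal may perform worse than a thorough one, because a retained part gets in the way. For instance, beta-spectrin lacking its first domain binds a partner feebly in yeast, but binds strongly once one more helix goes, probably because the site is unmasked.

A lone T cell subset could be similarly unhelpful. Doubly depleted mice can resemble controls in survival while either single depletion does significantly worse, so a combined screen risks a false negative. This reversal is unexplained and not found in several other models, so the design should test for it.

I would run four concurrent groups of 25: isotype, anti-CD4, anti-CD8 and both. Three more mice per group would confirm organ depletion and preservation of any untargeted subset. I would compare each depletion with control by log-rank test at 0.05/3, and combined with single depletions, also with correction. These numbers detect only large effects. Before excluding a role for T cells, I would inspect confidence intervals, daily weight recovery and tissue viral RNA at three weeks.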